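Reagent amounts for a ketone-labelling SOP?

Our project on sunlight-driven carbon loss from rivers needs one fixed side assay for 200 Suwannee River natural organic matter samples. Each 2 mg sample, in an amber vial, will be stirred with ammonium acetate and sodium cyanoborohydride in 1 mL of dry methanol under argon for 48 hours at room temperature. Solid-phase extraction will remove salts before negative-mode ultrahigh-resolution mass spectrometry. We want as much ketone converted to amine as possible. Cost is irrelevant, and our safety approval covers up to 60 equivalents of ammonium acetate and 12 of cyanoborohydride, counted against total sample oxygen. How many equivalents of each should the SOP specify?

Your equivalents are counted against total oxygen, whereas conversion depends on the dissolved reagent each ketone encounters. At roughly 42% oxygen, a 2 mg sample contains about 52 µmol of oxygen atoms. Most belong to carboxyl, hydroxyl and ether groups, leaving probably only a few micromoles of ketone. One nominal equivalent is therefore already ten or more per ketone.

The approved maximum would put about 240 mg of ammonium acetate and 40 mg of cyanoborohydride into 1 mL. In the vial, a ketone must condense with ammonia and then accept a hydride. If it meets hydride first, it can become an alcohol and escape labelling permanently. Does scaling up both reagents necessarily favour the useful route? It speeds both, and at molar salt concentrations it also changes the solvent around the organic matter. Once reagent is in vast excess, further additions could therefore harm conversion as well as help it.

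Mechanism cannot settle that balance. It is an empirical feature of this derivatisation, on a narrow base of evidence, that labelling peaks around 10 equivalents of ammonium acetate with 2 of hydride. Around 50 and 10, nitrogen-containing signal tends to be only half as great, much like an underdose. Why remains unknown. Longer stirring can raise conversion, but costs carbon recovery.

Write 10 equivalents of ammonium acetate (40 mg) and 2 of sodium cyanoborohydride (6.5 mg) into the SOP, keeping your 48 hours. A much larger excess is likely to give you less amine. Run a few vials at fivefold lower and higher doses first, checking that this dose gives the greatest nitrogen-containing signal.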